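A hasty reader takes a yeast colony's failure on selective plates to mean that it never rebuilt a broken nutritional gene. Yet sequencing can show the correct repair. Why such colonies fail to grow is unknown.

Similarly, weak staining for the gene RARβ suggests little retinoic acid signalling in the late chick tailbud. Another target, Crabp2, shows that signalling is active, possibly because different receptors control it. Both usual tests need something beyond the event itself.

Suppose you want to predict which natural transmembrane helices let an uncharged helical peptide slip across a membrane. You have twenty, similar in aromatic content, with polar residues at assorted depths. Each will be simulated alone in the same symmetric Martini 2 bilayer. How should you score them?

The customary score, water penetration, also carries an added demand.

| Event | Usual sign | Added demand |
|---|---|---|
| Repair | Colony | Growth under selection |
| Signalling | RARβ stain | That gene responds |
| Core disruption | Water count | Water enters |

Expect it, therefore, to overlook some effective helices. Specifically, polar residues at the midplane can lower the crossing barrier by depleting tails without bringing water, which hydration and thinning scores undervalue.

Simulate each helix and polyleucine for at least 1 µs, with replicas. Count tail beads within 2.0 nm laterally and 0.5 nm of the centre. Rank by depletion, using water counts to separate close candidates. Results differ between labs, so test the leaders and the wettest helix with free-energy calculations.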